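To learn how an insecticide acts on a nerve receptor, physiologists record the current through it. Lotilaner blocks a fly receptor for the transmitter GABA, yet on first arriving with a little GABA it increases the current, possibly by pausing at an activating site. Anyone who soaks the cell in drug before recording sees only the block.

Toxicologists face something similar when mice fall ill days after a single dose. Blood markers of heart injury can rise and return to normal before any sign appears, probably because leakage subsides and the markers clear. The mechanisms differ, but in both cases the measurement arrives after the event has left.

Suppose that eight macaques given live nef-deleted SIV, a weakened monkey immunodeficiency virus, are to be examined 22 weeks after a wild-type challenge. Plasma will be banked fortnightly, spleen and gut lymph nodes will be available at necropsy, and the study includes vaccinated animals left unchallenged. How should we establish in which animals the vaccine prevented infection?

Here too, the tissues go unexamined for months. A brief local infection corresponds to the first surge of current or the leak from the heart, and immune control may erase it. Relying on PCR for viral genes could therefore credit the vaccine with preventing infections that it merely contained.

The physiologist and toxicologist can measure sooner. With necropsy fixed, we need a lasting trace, and Nef, the protein missing from the vaccine, offers one. Alongside strain-specific PCR, test lymph node T cells against Nef peptides that only the challenge virus encodes, and stain spleen for wild-type Nef, comparing both with the unchallenged vaccinees. Report animals with these traces but no challenge virus in plasma as probable controlled or cleared infections, apart from the overtly infected and the wholly negative. Keep the word "probable", since the accuracy of these tests is unknown.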